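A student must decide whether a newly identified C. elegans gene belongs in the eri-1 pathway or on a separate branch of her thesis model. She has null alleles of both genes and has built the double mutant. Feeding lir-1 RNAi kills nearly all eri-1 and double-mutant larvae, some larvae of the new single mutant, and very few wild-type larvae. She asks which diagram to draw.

Wild type barely responds, so eri-1 may only just reach lethal knockdown. Suppose larvae die when knockdown exceeds a threshold. If their thresholds are similar, losing merely a third of the dose can rescue nearly all of them, while a more sensitive double keeps dying. Full strength hides that difference, and halving may overshoot it.

This steepness is thinly documented, so pilot 100%, 85%, 75%, 67% and 50% RNAi culture in density-matched vector bacteria. Take the strongest mixture giving 5–20% eri-1 lethality. Separate branches are supported if the double exceeds both singles there.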